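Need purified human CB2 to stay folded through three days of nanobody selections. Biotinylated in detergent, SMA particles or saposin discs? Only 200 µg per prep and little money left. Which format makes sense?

I'd use biotinylated CB2 in LMNG/CHS, which avoids reconstitution losses. Saposin costs protein to optimize, and SMA often lowers purification yield.

1. Biotinylate through an AviTag if available, and keep 0.01% LMNG, 0.001% CHS and 1 to 10 µM high-affinity ligand in every buffer. Choose the ligand for the conformation you want.
2. Snap-freeze 10 µg aliquots with 10% glycerol and thaw fresh ones each round, so the receptor only needs to last hours. A 1 mL round at 100 nM uses about 5 µg.
3. First check one thawed aliquot by SEC or binding after a mock selection at 4 °C.

If it fails, move to saposin discs and counterselect against empty ones. Try SMA only if CB2 cannot survive detergent purification.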